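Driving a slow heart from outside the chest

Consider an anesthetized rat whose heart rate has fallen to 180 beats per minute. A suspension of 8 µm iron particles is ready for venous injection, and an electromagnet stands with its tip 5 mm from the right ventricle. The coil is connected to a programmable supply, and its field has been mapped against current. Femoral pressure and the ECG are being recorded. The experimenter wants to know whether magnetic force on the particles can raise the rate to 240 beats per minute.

A hasty attempt could wrongly conclude that the particles cannot excite this heart. Anxious about losing them to the bloodstream, the experimenter keeps a little current flowing between pulses, calculates an ample peak force, and sees almost no paced beats. The probable explanation is that the wall responds to impact and rapid deformation. Pinned particles only press harder, while released particles can accelerate into it. Long pulses with short gaps fail in much the same way, and neither static force nor the ratio of peak to baseline establishes that a waveform will work.

The field must therefore be absent for most of the cycle, even at the cost of some washout.

1. Find the current that gives about 0.2 T and 42 T/m at the ventricle. Apply it steadily while injecting 15 mg of particles and for 30–60 seconds afterward. Pulsing during injection gives unreliable capture.
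2. Change to square pulses at twice that current. At 240 per minute the period is 250 ms, so use 40 ms on and 210 ms at zero. For slower rates, extend the gap and keep the pulse within 30–60 ms. Avoid ramps and sinusoids.
3. Verify that the measured current reaches zero, and use a low-coercivity core so that little magnetism remains. Transition time is roughly inductance × current change / driver voltage, and about 20 ms is adequate.
4. Count synchronized beats on the femoral trace, since the pulses contaminate the ECG.

Expect capture to fade within roughly 5–20 seconds. To see whether washout is responsible, compare unwashed cryosections from hearts frozen before and after pacing with a magnet in place.

These timings rest on limited evidence, and very small baseline currents and intermediate gaps remain uncharacterized. If an alternative never captures, return to brief pulses from zero without adding particles. Restored capture places the fault in the waveform.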